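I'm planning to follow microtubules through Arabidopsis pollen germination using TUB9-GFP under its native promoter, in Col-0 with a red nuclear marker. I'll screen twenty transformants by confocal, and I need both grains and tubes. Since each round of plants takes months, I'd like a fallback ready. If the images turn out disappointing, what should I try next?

Ask what your fallback would share with the first attempt. Most obvious variations still require the cell to build a modified subunit into a polymer, in amounts that show above the leftover subunit. If that is the limitation, making more protein may just brighten the background.

With TUB9-GFP, you may get fluorescent pollen without filaments, blame the promoter or competition from native tubulin, and lose another generation fixing the wrong thing. In Arabidopsis grains, even pollen tubulins expressed natively in their own mutants can stay diffuse. Poor incorporation and excess soluble protein are both unproven explanations. A strong promoter is unlikely to help, and moving the tag to TUB9's N-terminus can recover tubes while leaving grains blank. EB1 is unpromising too: EB1a and EB1b can remain cytoplasmic, while EB1c enters the vegetative nucleus.

Results aren't uniform across labs, so do inspect your own lines, but start a different kind of marker now. Put mEGFP on the N-terminus of the MAP4 microtubule-binding domain, under LAT52, which will suit your red nuclei. Verify the domain's source before ordering, as the conventional one is mammalian but the pollen marker has been described as Arabidopsis-derived. Select moderate expressers with filaments at both stages, make them homozygous, and confirm normal germination, growth and fertility. Finally, compare with anti-β-tubulin staining of wild-type pollen and discard lines with extra bundling.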